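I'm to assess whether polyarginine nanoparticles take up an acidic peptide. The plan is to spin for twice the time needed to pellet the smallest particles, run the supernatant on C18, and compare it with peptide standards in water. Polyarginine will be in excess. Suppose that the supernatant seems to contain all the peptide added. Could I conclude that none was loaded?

Unpelleted particles would be the usual suspect, but that spin is ample. What bothers me is trusting a large surface to return equal shares from unlike solutions, when weak contacts can add up to real retention. Even the water-loving dye pyranine releases protons more slowly inside lipid vesicles, probably because it associates with their walls.

My wall is the flow path. If only my standards lost a tenth there, 10% loading would read as zero. So I couldn't conclude that.

An acidic peptide can carry into the next reversed-phase run despite a strong gradient, and 75 µg/mL protamine can suppress this. Whether leftover polyarginine does likewise is my guess. I'll inject the top standard with and without that much protamine, each followed by a protamine-only blank. If it cuts carry-over, I'll spike all standards and separated supernatants equally, check clarity, peak separation and recovery of added peptide, and then calculate loading.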